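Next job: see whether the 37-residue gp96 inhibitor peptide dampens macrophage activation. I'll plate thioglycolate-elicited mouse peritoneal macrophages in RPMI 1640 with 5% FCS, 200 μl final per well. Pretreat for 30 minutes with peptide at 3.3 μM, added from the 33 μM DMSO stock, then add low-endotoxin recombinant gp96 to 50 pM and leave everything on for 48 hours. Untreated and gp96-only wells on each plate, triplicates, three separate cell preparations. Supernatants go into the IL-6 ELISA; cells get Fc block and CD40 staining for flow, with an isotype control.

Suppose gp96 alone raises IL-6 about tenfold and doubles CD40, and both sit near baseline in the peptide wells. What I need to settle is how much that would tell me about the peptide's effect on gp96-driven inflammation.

Going from a 33 μM stock to 3.3 μM is only a tenfold dilution, so each peptide well gets 20 μl of DMSO in 200 μl. That is 10% DMSO for 48 hours, and neither the untreated nor the gp96-only wells contain any.

Could the peptide wells look quiet simply because the cells are dead? I have no particular reason to think the peptide is toxic, but its solvent is at roughly 20 to 100 times the usual 0.1–0.5%. Two days at 10% should kill or badly injure most of the macrophages, and DMSO suppresses cytokine production even at sublethal concentrations. Both effects push towards apparent inhibition, and only in the peptide wells.

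IL-6 near baseline is therefore what I would expect even from an inactive peptide. CD40 offers no independent support, because injured cells will not upregulate it either, and Fc block and an isotype control do not establish viability. Three cell preparations would just reproduce the artefact. The result would show that the gp96 preparation activates the cells, but would tell me essentially nothing about the peptide.

I need to remake the stock before running this. At 3.3 mM, a 1:1,000 dilution gives the same dose in 0.1% DMSO. If solubility is limiting, 660 μM gives 0.5%, or I can try an aqueous stock. Every well should get the same final solvent concentration. Adding a 10% vehicle control to the current design would only expose the damage.

In the revised run I will include a viability dye and cell counts, peptide alone, a scrambled peptide, and an unrelated stimulus such as Pam3CSK4 with and without peptide. If IL-6 and CD40 then fall relative to gp96 plus vehicle, while the cells remain alive and respond to the other stimulus, that would support selective inhibition of gp96-driven activation.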